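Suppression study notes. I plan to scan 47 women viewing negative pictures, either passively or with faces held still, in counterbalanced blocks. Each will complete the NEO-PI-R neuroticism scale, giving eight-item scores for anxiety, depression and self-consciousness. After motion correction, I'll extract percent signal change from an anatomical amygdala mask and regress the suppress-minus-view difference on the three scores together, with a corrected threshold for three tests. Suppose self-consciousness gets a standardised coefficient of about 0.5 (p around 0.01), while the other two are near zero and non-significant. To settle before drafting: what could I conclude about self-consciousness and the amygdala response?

I could conclude that, among these women, higher self-consciousness predicts a more positive suppress-minus-view amygdala difference, holding anxiety and depression constant. That is roughly half a standard deviation per standard deviation of the score, and p around 0.01 passes the corrected threshold of 0.017.

All three are neuroticism facets, so could their overlap have handed the effect to the wrong one? Severe instability would need them to be nearly interchangeable, with correlations around 0.9. These short scales usually correlate at roughly 0.5 to 0.7, giving variance inflation factors near 2 and standard errors about 40% wider. That cost is already included in the p value. My supposed result implies a standard error of roughly 0.19, which fits this moderate overlap. Nor is there the warning pattern of large, opposing coefficients.

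I'll report the association with its confidence interval, roughly 0.1 to 0.9, and describe anxiety and depression as showing no detectable independent association. The condition means will show whether more self-conscious women have a smaller reduction or an actual increase during suppression.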